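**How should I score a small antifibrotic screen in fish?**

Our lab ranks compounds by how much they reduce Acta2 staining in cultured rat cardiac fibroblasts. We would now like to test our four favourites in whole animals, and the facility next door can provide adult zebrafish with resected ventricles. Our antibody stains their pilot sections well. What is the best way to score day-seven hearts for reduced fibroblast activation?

**Best answer**

The usual choice would be to rank compounds by loss of Acta2, but your vehicle fish may have no fibroblast signal to lose. Following resection, zebrafish fibroblasts switch on postnb and fn1a/b while acta2 shows no detectable rise. An effective compound could look useless.

Increases can also fool you. The metalloproteinase inhibitor GM6001 produces extra interstitial Acta2+ cells that lack a col1a2 fibroblast reporter, so avoid calling such cells even "myofibroblast-like".

Rank compounds by fibroblast abundance and by postnb and fn1a/b within fibroblasts. Identify those cells with a col1a2 or tcf21 reporter, adding fli1a to distinguish endocardium. Include uninjured fish, and sample vehicle and compound groups on days three and seven.

If you retain Acta2, counterstain nuclei and score around 650 cells per heart for both labels, omitting vessel-associated Acta2+ cells. Double-positive cells divided by all scored Acta2+ cells gives the fibroblast share. Check this for each compound, confirming absent overlap with a second marker, because the evidence involves just one reporter and one nonspecific inhibitor.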